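A reagent added for one reaction may carry out others. Maleimide dyes are meant to attach to a protein's cysteine, but if that site is blocked, long incubation puts them on amines. The protein glows and still binds its partner, although it is not the probe intended.

Likewise, iron added to support an oxygenase can replace the enzyme's peroxide product with an isomer, probably by breaking its oxygen–oxygen bond. In both cases the procedure makes a new molecule at the expense of the one sought.

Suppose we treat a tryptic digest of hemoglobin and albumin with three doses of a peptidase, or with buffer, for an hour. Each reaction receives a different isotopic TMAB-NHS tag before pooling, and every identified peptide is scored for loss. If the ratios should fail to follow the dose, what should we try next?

Each sample meets its own reactive preparation, so unintended chemistry can consume different amounts in each. The tag acts after the enzyme has done its work, as the iron probably does. Peptide diverted in an enzyme channel looks cleaved, while diversion in the control hides cleavage.

TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. Search again, allowing +125.897 and +251.793 Da on Tyr and His and +24.995 Da on Cys. Then exclude every peptide containing these residues, including its unmodified form, which is the one depleted. Look for dose trends among the remainder, and reassign the tags in the next replicate.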